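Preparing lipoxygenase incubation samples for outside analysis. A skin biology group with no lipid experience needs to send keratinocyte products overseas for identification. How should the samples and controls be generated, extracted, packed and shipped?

I'd send solid-phase extracts on dry ice, after agreeing the protocol and internal standard with the receiving laboratory.

1. Prepare triplicates of about five million washed cells in 2 mL of PBS containing calcium, without serum. Incubate with 20 µM fresh arachidonic acid and 5 µM A23187 for 15 minutes at 37°C.
2. Include substrate without cells, boiled cells with substrate, vehicle-treated cells and an extraction blank.
3. Stop with 2 mL of cold methanol, add about 5 ng of deuterated HETE standard, scrape, chill and centrifuge.
4. Dilute the supernatant below 15% methanol and adjust to pH 3.5 to 4. Immediately load onto a C18 cartridge conditioned with methanol and water, wash with water, and elute with 2 mL of methanol.
5. Dry under nitrogen, redissolve in 200 µL of methanol, and store at −80°C under nitrogen in amber glass with PTFE-lined caps. Keep half as insurance.
6. Ship on a Monday in a vented box with five days' dry ice, absorbent secondary packaging and a sample list. Involve your shipping office, since methanol and dry ice are regulated.

Send a small pilot first. If you lack extraction equipment, ask to send the supernatants from step 3.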